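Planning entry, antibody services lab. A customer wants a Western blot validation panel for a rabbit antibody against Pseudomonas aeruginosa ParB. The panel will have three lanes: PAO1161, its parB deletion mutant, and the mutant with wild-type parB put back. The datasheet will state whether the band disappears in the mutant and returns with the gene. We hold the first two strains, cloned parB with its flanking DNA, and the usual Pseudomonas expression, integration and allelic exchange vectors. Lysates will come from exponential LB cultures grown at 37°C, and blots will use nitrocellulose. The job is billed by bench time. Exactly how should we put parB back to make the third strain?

What we will record is a band of the expected size that is present, absent and present again. The customer wants to know whether that band is ParB. Our third strain therefore has to make detectable, full-length protein in the deletion background, and the datasheet makes no claim about native abundance or restored chromosome segregation.

We could repair the locus by allelic exchange, which would preserve normal regulation, but we would be billing for two recombination steps and screening without strengthening that claim much. Single-copy integration also adds work, and because parB sits downstream of parA in an operon, its immediate flanking DNA may not supply a promoter. An expression plasmid supplies one directly. Any polar effect of the deletion would matter for rescuing a phenotype, but would not stop the plasmid from making the antigen.

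Dosage deserves more thought, because a large excess of ParB can disturb gene expression and inhibit growth in Pseudomonas. That argues against a strong constitutive promoter or full induction. We need only enough to see, though, and a weakly induced arabinose promoter should provide that in LB. A somewhat stronger band than wild type would still answer the question.

Plasmid loss should be minor in a short exponential culture under selection, even with the mutant's segregation defect. Leaving the protein untagged keeps its migration comparable, and the vector itself is very unlikely to create a cross-reacting band at exactly the missing position.

We should subclone untagged parB with a ribosome-binding site into our replicating araC-PBAD expression vector, electroporate the verified plasmid into the deletion mutant, and grow it under selection. Keep induction low, about 0.02% arabinose, and harvest in exponential phase as planned. We can be confident this will support the datasheet statement with the least bench time.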